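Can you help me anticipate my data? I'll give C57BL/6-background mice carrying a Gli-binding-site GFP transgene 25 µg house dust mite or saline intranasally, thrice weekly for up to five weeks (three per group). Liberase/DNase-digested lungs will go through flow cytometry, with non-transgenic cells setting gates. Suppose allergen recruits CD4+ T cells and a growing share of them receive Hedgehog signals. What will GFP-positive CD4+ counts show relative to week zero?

Your GFP-positive count is the number of lung CD4+ cells multiplied by the fraction reporting Gli activity, and you are supposing that both increase.

One thing to consider is whether the transgene changes the allergic response. It adds Gli binding sites and GFP without altering the pathway's own genes. To matter, it would have to soak up much of the cell's Gli or disrupt an important immune gene at its insertion site, and neither is likely. The mice should also be tolerant to GFP, and your comparisons are within one strain.

Inflamed lung is also more autofluorescent, which could create false positives. However, that comes mostly from macrophages and eosinophils, which are readily excluded by gating on live, single CD3+ CD4+ lymphocytes. Your non-transgenic control then sets a reasonable threshold.

You should therefore see GFP-positive CD4+ counts rise above week zero, probably modestly at first and more clearly over the later weeks, while saline controls stay near baseline. The fold increase will exceed that of total CD4+ cells: for illustration, three times as many cells with twice the positive fraction gives a sixfold rise. Report the percentage alongside counts per lung to separate recruitment from the growing share with recent Gli activity.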